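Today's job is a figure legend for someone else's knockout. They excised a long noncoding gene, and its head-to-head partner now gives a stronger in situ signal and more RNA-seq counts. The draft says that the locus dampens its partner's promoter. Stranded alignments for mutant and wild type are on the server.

Both assays measure RNA without telling me where it started. If the excision took out a terminator and spared an unannotated promoter, a lengthened transcript could run through the partner and raise both signals. Head-to-head orientation doesn't exclude that, because either strand can lose its stop.

I'll view unique coverage for each strand and genotype across both flanking genes, magnifying the weak signal between them. Does anything that normally ends within the excised stretch now continue into the partner? If so, I'll verify it by strand-specific RT-PCR, attribute the rise to this allele, and drop the promoter claim.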